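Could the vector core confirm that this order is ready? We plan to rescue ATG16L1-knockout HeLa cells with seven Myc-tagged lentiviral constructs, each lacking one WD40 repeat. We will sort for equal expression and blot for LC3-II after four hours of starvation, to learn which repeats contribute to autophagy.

Before we start, note that every construct keeps an incomplete fold. Leftover segments can disable an otherwise capable protein. On receptors displayed on yeast, for instance, a retained hydrophobic tail can spoil display, probably by aggregating. Your six remaining repeats could act similarly, making all seven seem individually essential.

Single-repeat deletions can virtually eliminate canonical lipidation, and can block FIP200 binding without touching its site, for reasons still unproven. Deleting the entire domain does less harm, though it can slow induction by hours and lower basal turnover.

Findings differ among labs, so first compare just the repeat 2 deletion with whole-domain deletion, full-length and knockout. Sample at 0, 1, 3, 6 and 12 hours, with and without bafilomycin, and measure degradation in fed cells separately. If the smaller deletion fares worse, drop the seven-construct panel.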